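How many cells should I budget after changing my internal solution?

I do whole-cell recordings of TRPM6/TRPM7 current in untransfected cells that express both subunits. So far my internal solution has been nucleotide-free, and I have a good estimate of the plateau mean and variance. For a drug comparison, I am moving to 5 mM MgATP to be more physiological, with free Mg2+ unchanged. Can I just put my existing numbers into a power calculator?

The word that matters is "untransfected". TRPM6/TRPM7 has a reputation for being insensitive to MgATP, but that comes from overexpression. Native TRPM6 weakens the inhibition only about twofold, giving an IC50 near 3.2 mM versus 1.5 mM without it. The reason for the discrepancy is unresolved. Keeping free Mg2+ unchanged is right, but it is a separate inhibitor, so that won't protect you.

Estimate your new plateau as I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is your nucleotide-free mean and MgATP is in mM. At 5 mM, about 30% remains, so your present mean is roughly threefold too high. Leak and noise won't shrink along with it, and the calculator would probably overstate your power.

These parameters describe mouse trophoblast stem cells, and cells with scarce TRPM6 may keep nearer 10%. Alternate the two solutions in a pilot, reading +80 mV at around 400 seconds. If the ratio is off, titrate MgATP and fit your own curve. Then calculate cell numbers from the mean and variance in your final solution.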